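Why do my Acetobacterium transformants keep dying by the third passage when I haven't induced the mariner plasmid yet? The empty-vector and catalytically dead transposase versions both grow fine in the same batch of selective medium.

Your transposase is most likely being expressed without inducer, and if it's hyperactive Himar1 C9, you may need a less active enzyme as well as tighter control. The healthy catalytically dead control points to transposase activity and argues against the medium, backbone or simple protein burden. There are two main ways this could kill the culture:

- The plasmid is being lost. Excision leaves a double-strand break in the donor, and cells that fail to repair it lose the backbone marker and die under selection. This is my first bet if you select for the backbone.
- Repeated transposition is damaging the chromosome. Continued hopping causes breaks and disrupts essential genes. This is more likely if you select only for the marker inside the transposon.

To distinguish them, split an early passage into medium with backbone selection, transposon selection and no antibiotic, as your markers allow. Failure only under backbone selection points to plasmid loss, whereas poor growth in all three suggests chromosomal damage. Alongside this, compare transposon, backbone and chromosomal copy numbers by qPCR across passages. A falling backbone signal with retained transposon supports premature hopping, and sequencing a few chromosomal junctions will confirm it.

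For the next attempt, I would work in this order:

- Use fresh transformants, freeze them at the first outgrowth, and induce straight away. After induction, select only for the transposon. You may not need three passages at all.
- If you have C9 (Q131R plus E137K), revert position 131 to glutamine. E137K alone still transposes well but should make leaks less damaging. Keep the weaker Q131R-only and wild-type enzymes as fallbacks.
- In the same rebuild, reduce basal expression with a theophylline riboswitch added to the existing control, a weaker ribosome binding site or stronger repressor expression. Put a terminator upstream to block readthrough from the backbone.
- If the promoter responds to sugars, check whether your growth substrate or yeast extract is partly inducing it.

Tolerance in Acetobacterium is uncertain, so passage each version beside the empty vector for as long as library production requires, and keep the most active one that stays stable.

If it remains unstable, suicide delivery avoids maintaining the transposase, but only makes sense if your transformation efficiency is high. Otherwise, pool many independent, briefly grown transformant cultures. Avoid building the library from a culture that recovers after crashing, because it is likely to contain an inactivated transposase or a few dominant early insertions.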